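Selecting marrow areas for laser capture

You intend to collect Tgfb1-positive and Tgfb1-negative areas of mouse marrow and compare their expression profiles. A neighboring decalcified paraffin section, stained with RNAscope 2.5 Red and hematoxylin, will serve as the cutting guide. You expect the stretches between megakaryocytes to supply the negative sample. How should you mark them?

Marrow that looks blank in brightfield can still carry Tgfb1 signal. The red product fluoresces, and fluorescence reveals it in most marrow cells, so your intended negative sample would contain expressers. Photograph the guide in brightfield for landmarks, then through a TRITC/Cy3 filter, exposing for faint dots. Compare it with a matched dapB section at identical settings, and verify RNA preservation with a positive-control probe. Mark areas negative only where fluorescence does not exceed background. Expect few to qualify, and plan to compare high with low expression instead.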